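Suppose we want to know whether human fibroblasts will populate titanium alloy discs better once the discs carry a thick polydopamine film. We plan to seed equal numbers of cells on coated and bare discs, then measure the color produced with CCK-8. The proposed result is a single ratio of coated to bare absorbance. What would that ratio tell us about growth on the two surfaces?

Start with where the color comes from. Assuming that the assay is in its linear range and the film does not interfere, the blank-corrected signal is S = N × a, where N is cell number and a is activity per cell.

Next assume, as a simplification, steady exponential growth with negligible death. Then N = A × exp(kt), where A is the number that attach, k is the growth rate and t is time.

Divide the coated signal by the bare signal at the same time, using c and b to mark the surfaces:

R = (a_c / a_b) × (A_c / A_b) × exp[(k_c − k_b)t].

The first two factors dominate early, while any difference in growth rate compounds. If their product exceeds one but k_c is smaller than k_b, R starts above one and ends below it. One ratio cannot separate these three factors.

That reversal occurs with human marrow mesenchymal stem cells on heavily coated culture plastic. They attach more firmly but divide more slowly, with similar activity per cell, so R exceeds one for about 12 hours and is below one at 24–72 hours. The later decrease extends to fibroblasts and to titanium alloy, although the early lead should not be assumed here. Results also differ between labs, so measure the factors on your own discs.

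1. Seed both surfaces together, sparsely enough to leave room for growth.
2. At about 6, 24 and 72 hours, subtract matching cell-free blanks and calculate R.
3. Estimate N from DNA content and calculate a = S / N.
4. If both S and N finish lower on the coating, confirm with EdU and a dead-cell stain. If only S does, investigate interference or altered metabolism. If neither does, the deficit does not apply.
5. Test the no-interference assumption by exposing the reagent and its colored product to cell-free coated discs, and repeat with an ATP assay.

Judge growth by the change in N, and start from a light or collagen-topped film when the aim is to populate the discs.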